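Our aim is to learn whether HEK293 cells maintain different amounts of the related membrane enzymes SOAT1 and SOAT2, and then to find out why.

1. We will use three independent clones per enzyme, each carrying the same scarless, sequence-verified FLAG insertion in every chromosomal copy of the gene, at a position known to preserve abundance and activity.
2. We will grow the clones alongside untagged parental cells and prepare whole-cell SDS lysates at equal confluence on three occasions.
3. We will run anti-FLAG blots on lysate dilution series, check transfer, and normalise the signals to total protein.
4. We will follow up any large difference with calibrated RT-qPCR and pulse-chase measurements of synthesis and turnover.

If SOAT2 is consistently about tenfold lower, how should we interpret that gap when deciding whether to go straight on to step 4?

The shared FLAG tag removes my first concern, which would have been comparing two antibodies of different affinity. Tagging every copy at a harmless position rules out partial labelling and tag-induced instability, while independent clones make a clonal accident unlikely. The parental cells identify background bands, and the dilution series covers saturation. A tenfold gap is also plausible, since SOAT1 is widely expressed and SOAT2 belongs mainly to liver and intestine.

I next wonder whether the same tag could be read differently on the two proteins. Denaturation should largely remove masking by folding or binding partners. FLAG can lose antibody recognition through tyrosine sulfation, but that happens in the Golgi lumen, and these enzymes reside in the endoplasmic reticulum, so I give it little weight.

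That leaves the journey from cell to gel. Whole-cell SDS lysis avoids the selective extraction I would fear with a mild detergent. However, the customary boiling step suits soluble proteins, and both SOATs cross the membrane many times. Such hydrophobic proteins can aggregate when heated in SDS, then pellet or stay in the well, and two relatives need not do so equally. The outline does not say how the samples are heated. If they are boiled, the loss could repeat in every clone and dilute perfectly linearly, while total protein and transfer both looked normal. It could also carry over into the pulse-chase gels.

I think a real difference is the likelier explanation, but I would be less sure of its size from boiled samples. The remedy fits inside steps 2 and 3 at almost no cost: prepare the lysates without boiling, warm them in sample buffer at about 37 °C, and keep the top of the gel on the blot so that any trapped FLAG signal is visible.

If the gap is there under those conditions, I would read it with good confidence as roughly tenfold less SOAT2 protein at steady state in these cells, and go straight on to step 4.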